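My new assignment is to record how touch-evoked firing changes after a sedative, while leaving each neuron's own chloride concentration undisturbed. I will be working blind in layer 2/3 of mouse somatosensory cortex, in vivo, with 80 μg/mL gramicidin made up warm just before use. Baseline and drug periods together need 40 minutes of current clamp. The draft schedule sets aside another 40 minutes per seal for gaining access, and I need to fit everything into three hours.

I should cut that access allowance to 10 minutes. Although I am measuring spikes, the perforation is the same, and this mixture opens good patches by then. Ones lingering above 100 MΩ apparently never become recordable, so the draft throws away half an hour per bad seal.

I will stay in voltage clamp initially, timing from seal formation and estimating series resistance as 10 divided by the nA peak of a −10 mV step. Settling below 100 MΩ earns a recording, while missing the deadline means a new pipette. This is only accumulated experience, so I will plot my own time courses to check it.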